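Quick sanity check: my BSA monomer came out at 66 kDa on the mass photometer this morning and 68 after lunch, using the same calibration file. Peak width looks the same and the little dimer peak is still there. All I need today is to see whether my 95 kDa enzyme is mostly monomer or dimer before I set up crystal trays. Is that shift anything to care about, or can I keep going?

Keep going. A move from 66 to 68 kDa is about 3%, which is within the normal accuracy of roughly 5% and is typical of slight temperature or focus drift over a day. The unchanged peak width and BSA dimer are reassuring too. You are distinguishing 95 from 190 kDa, and the same shift would only move those to about 98 and 196, so there is no need to recalibrate.

I would measure the enzyme at 10 to 20 nM for 60 seconds, in duplicate, after a quick buffer blank. A few things will help you read the result:

- Your trays will probably be at 50 to 100 µM, thousands of times more concentrated than the measurement. Mostly dimer here is good evidence for dimer in the stock, but mostly monomer doesn't exclude a weak dimer at crystallisation concentrations.
- Dilute into the enzyme's own buffer if it gives a clean blank, keeping any cofactor or ligand present, since these and the salt concentration can shift the equilibrium.
- The counts are particles, and each dimer holds two subunits. Equal peak areas therefore mean that two thirds of your protein is dimeric.

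If you see one dominant peak and little at higher mass, set up the trays. If you see both species, measure at about 10 and 50 nM, provided the landing events aren't crowded. A dimer fraction that rises with concentration points to a reversible equilibrium, which is no reason to hold off. A fixed mixture could be a slowly exchanging or disulphide-linked dimer, and a nonreducing gel will show the latter. In that case, I would take a single size exclusion peak forward for crystallisation.

Spin the concentrated stock for ten minutes at top speed in a cold microfuge just before dispensing, to clear any aggregates that could cause unwanted nucleation in the drops.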